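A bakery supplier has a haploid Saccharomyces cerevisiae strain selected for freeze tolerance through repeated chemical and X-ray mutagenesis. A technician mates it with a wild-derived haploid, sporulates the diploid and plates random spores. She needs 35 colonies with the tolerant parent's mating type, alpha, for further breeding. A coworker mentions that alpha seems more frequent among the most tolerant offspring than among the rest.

Question 1. Why might 70 random colonies fall well short?

Answer. Mutagenesis can leave rearrangements and harmful mutations that kill spores unequally. Colonies represent only survivors, so alpha need not make up half.

Question 2. Does the coworker's remark show that alpha is plentiful?

Answer. No. A type can be enriched among the best performers yet scarce overall.

Question 3. How should she size the job?

Answer. She should type 50–100 unselected colonies from this cross to estimate the alpha fraction, p, then budget 35/p plus a margin for chance. A fraction of one third would require 105 on average.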